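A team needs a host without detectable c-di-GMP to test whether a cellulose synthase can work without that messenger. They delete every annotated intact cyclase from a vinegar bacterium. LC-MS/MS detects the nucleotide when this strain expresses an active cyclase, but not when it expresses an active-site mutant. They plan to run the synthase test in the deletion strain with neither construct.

1. Is the host ready?

That is unknown. Expressing dead cyclase can erase an almost wild-type signal, so apparently independent cellulose synthesis might actually use leftover messenger.

2. Which measurement decides?

Assay the deletion strain carrying empty vector beside the mutant, with induction, antibiotics and growth phase matched. Reports of suppression conflict, so check each host.

3. What if messenger remains?

Look for pseudogenes retaining catalytic domains after early stops. Express them, delete those showing activity, and remeasure against the immediate parent before testing the synthase.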